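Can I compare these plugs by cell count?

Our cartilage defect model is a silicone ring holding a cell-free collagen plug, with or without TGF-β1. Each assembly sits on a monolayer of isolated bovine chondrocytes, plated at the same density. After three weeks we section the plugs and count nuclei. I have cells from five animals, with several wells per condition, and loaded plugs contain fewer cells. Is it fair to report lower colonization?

The usual approach is to read more cells as better recruitment, and its weakness is that counts also depend on how many cells the source lets go. That matters when cartilage explants are cultured for weeks. Their articular surface can erode and apparently liberate chondrocytes, so a protective factor may look like a poor attractant. There you would grade erosion beside every count. Labs have had mixed results on this, so check it in your own tissue if you move to explants.

Your ring is silicone, though, and your chondrocytes were already isolated and equally supplied. There is no articular surface to shed or protect, so go ahead with the ordinary comparison.

Count blind at the same sampling depths, and reduce the sections to one value per plug. Average the plugs for each animal and condition, then report the mean of the five paired differences with its confidence interval. If that supports a decrease, lower colonization is a fair description. As with any three-week endpoint, it combines migration, attachment, survival and division, so a claim specifically about chemotaxis would need its own assay.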